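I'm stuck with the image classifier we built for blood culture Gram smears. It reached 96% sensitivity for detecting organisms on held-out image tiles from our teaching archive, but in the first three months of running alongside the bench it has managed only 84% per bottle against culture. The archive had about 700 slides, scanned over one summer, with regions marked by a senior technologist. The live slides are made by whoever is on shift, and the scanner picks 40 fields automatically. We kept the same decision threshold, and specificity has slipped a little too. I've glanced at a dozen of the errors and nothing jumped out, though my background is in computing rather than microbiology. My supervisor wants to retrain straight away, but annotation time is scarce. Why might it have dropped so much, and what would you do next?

Most likely the 96% measured an easier task. Expert-marked tiles from teaching slides show clear organisms, whereas 40 automatic fields may be thick, blurred or empty. If tiles from one slide appeared in both training and test sets, leakage inflated it further. Staining and scanner differences come next and could explain the specificity slip, as could pooling 40 chances of a false alarm.

I'd hold off retraining and ask a technologist to review about 30 missed bottles, blinded and mixed with some correct calls, looking first at the captured fields and then at the glass. That should take a few hours and sorts the misses into three groups.

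If organisms are on the glass but not in the images, fix focus and field selection or scan more fields. If they're in the images, check the tile scores: high scores diluted by averaging call for pooling the top few tiles, while low scores justify retraining. If the glass is blank too, that is a limit of microscopy, so compare against the bench Gram's sensitivity on the same bottles.

Meanwhile, re-evaluate the archive split by slide, and break down live miss rates by organism and shift. Count yeasts separately, since they can escape even a human reader and are too uncommon for overall sensitivity to show it. If you retrain, spend annotation on live misses and false alarms, with colour and blur augmentation. Tune the threshold per bottle, then test on an untouched later month, keeping patients separate.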